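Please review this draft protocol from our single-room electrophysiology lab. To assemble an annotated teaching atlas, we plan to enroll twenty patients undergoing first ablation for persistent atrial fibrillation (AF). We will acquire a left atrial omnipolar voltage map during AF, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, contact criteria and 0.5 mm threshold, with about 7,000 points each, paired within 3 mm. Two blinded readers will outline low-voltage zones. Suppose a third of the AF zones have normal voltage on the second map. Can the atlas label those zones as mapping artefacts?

Let's take the threshold as 0.5 mV, assuming "mm" is a typo. To call a zone an artefact, we need the first map to have misreported the signal present at the time. Yet between maps we change both the recording method and the rhythm.

Could sampling explain the mismatch? With the same catheter and contact criteria, dense maps and 3 mm pairing, we might lose small patches or shift borders, but would hardly expect a third of the zones to vanish. Blinding limits reader bias, and no ablation intervenes. Incomplete recovery after cardioversion would, if anything, tend to depress the second map.

Next we consider the method. A bipole underreads when the wavefront travels perpendicular to it, whereas omnipolar processing estimates the largest voltage across orientations. That generally makes omnipolar voltage higher, the opposite of our discrepancy. Its assumption of a locally planar wave can fail in AF, so some error remains possible, but these two maps cannot isolate it.

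Rhythm, however, predicts exactly our result. During AF, rapid activation meets partly recovered tissue, and wavefronts slow, fragment and collide, so the electrograms really are smaller. Pacing at 600 ms lets the same muscle activate more synchronously and exceed 0.5 mV. Both readings can therefore be correct. Some discordant zones may be healthy muscle activated chaotically, while others may have conduction abnormalities that appear only at high rates or from other directions. Slow pacing from one site cannot distinguish these, and the same cutoff does not mean the same thing in both rhythms.

Calling these zones artefacts would thus run a serious risk of teaching students to dismiss real physiology. We can keep the acquisition protocol, but should label them "low voltage in AF, preserved during pacing," with a legend explaining that rhythm and method both differed and that the discordance establishes neither artefact nor scar.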